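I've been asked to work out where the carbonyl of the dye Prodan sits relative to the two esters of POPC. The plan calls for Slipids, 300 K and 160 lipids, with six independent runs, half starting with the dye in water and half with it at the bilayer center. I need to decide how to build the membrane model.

A dye stuck where it started is the usual fear, but the opposing starts should expose that.

I'm more concerned that the zero of my depth scale is simulated too. Refitting one piece of a molecule can drag the next piece out of position without disturbing bulk properties.

I'd naturally take the 2020 release for its better headgroup and glycerol order. Yet it puts my two zeros, the esters, at the same depth, probably by altering how the chains attach. I might then call Prodan equally close to both for no physical reason. It also roughly quadruples the sn-1 order error and splits that chain's C2 and C3 hydrogens, all at the same area per lipid.

So I'll start from the original, and run both versions dye-free with 1.4 nm cutoffs. I'll score each chain against NMR, flag upper sn-1 splitting above 0.02, and check for the structurally expected offset, with sn-1 deeper beyond block-averaged error. If the original passes, I'll use it and report its glycerol contacts as uncertain.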